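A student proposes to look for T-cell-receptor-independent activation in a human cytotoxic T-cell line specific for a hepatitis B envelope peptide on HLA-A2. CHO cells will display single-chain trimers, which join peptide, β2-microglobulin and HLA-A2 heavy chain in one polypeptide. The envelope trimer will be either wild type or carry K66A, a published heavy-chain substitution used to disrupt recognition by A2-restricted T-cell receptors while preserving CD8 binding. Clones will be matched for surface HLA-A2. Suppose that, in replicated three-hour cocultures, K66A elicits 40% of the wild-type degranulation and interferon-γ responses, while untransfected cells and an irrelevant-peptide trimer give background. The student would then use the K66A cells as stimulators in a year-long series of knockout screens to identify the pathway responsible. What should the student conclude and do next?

Your student's interpretation would rest on K66A abolishing recognition by this particular T-cell line. The substitution is known to disrupt many A2-restricted receptors, but nothing described shows that it silences these ones.

Suppose it does not. Position 66 lies on the α1 helix beside the bound peptide, and receptors differ in how much they depend on it; that is structural background knowledge. A weakened interaction could still trigger cells when a covalently linked peptide is displayed at high density with CD8 binding intact. Alternatively, if the line contains several clonotypes, some may ignore the substitution altogether. Either could give 40% of the response.

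Now compare the receptor-independent explanations. A stimulatory CHO ligand should act on untransfected cells too, yet they give background. CD8 engagement alone, or something peculiar to the trimer format, should work with the irrelevant peptide, which also gives background. Unequal expression is addressed by matching the clones. The mutation might create a new ligand for another receptor, and some natural killer receptors are sensitive to peptide, so independence is not impossible. But that requires an additional recognition system, when these cells already carry a receptor specific for exactly this peptide and HLA molecule.

I therefore think residual T-cell-receptor recognition is much the likelier explanation. The danger is that the screens would appear to work, spending a year recovering CD3, LCK, ZAP70 and the rest of the conventional pathway.

The direct test is to remove the receptor from the responding cells. Have the student knock out TRAC and repeat the coculture with both envelope trimers, comparing CD3-negative cells with mock-edited cells. Include PMA and ionomycin to establish that the edited cells can still degranulate and make interferon-γ. CD8 blockade or a kinase inhibitor would be less decisive, because an alternative pathway could share those components.

For now, the student should conclude only that K66A reduces activation, and hold the screens. I expect its remaining response to vanish with the receptor, and only if it persists is there a pathway worth that year.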